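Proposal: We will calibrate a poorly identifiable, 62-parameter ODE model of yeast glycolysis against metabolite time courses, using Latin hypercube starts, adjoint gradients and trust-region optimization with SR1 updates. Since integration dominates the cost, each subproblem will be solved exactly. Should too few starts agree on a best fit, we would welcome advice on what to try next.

Review: The proposal lets an estimate of curvature steer in every available direction. A search with that much freedom can be drawn to wherever the estimate wrongly promises a large gain.

Here SR1 may report negative curvature that offers no useful descent, and the exact solver will pursue it. You could lose good fits and decide that glycolysis needs a different model.

Make your first fallback a smaller subproblem. With approximate Hessians, exact solutions can deliver fewer successful starts per gradient evaluation even when the algebra is free, probably because they follow such errors. Minimize over just the gradient and Newton direction, replacing the latter with the eigenvector of the most negative eigenvalue when the scaled Hessian is indefinite. Experience differs among groups, so pilot both solvers on shared starts. Report successes and successes per gradient evaluation, and retain exact solving only if it is clearly ahead.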